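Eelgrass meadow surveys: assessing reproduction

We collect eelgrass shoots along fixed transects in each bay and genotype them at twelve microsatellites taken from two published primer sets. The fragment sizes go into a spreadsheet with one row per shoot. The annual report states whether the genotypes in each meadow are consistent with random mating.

1. Align all primers to the genome assembly and group nested, overlapping or adjacent markers. Separate names do not guarantee separate loci. In the fungus *Lecanosticta acicola*, MD11 lies inside MD1 and MD6 overlaps MD10, so ten markers give at most eight independent loci.
2. Keep one marker per group, preferring reliable scoring, then completeness, then diversity. Overlapping markers are inherited together but shuffled separately by the test, so they can mimic clonality. Among twelve equally variable markers, each fully redundant pair should add about 1/66, or 0.015, to the standardized index of association, r̄d.
3. Redefine genotypes, confirm that the genotype accumulation curve levels off, and clone-correct. The curve checks that the remaining markers still distinguish plants. Clone correction alone leaves the bias in place.
4. Run poppr's `ia` with 999 permutations on full and corrected data. Treat the corrected result as primary, because one plant can supply many shoots.
5. Repeat with the alternative markers, which should agree. Significance that requires both members of a pair points to redundancy.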